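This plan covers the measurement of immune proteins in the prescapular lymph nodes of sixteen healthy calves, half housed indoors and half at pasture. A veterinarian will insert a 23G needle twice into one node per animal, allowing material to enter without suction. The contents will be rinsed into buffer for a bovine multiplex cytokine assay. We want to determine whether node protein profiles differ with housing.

The provisional primary specimen will be the first rinse of the second insertion. Rinsing dilutes the few microliters collected about a hundredfold, so a clean-looking initial sample may leave many cytokines undetectable. Second insertions appear to recover more protein, more consistently, even when bloodstained. That expectation rests on sparse human neck-node evidence and needs checking in cattle.

Each insertion will use a fresh needle, rinsed four times with 1 mL of ice-cold PBS into separate tubes. After five minutes at 400 g, supernatants will be stored unpooled at −80°C. An identical needle filled with the calf's own blood will be rinsed with 1 mL and handled alike. Undiluted blood would greatly overstate possible carryover.

In two calves per group, we will compare both first rinses on overall abundance, correlation between animals, and the number of proteins detected in the aspirate but not its blood control, under one detection rule. We will then fix the better insertion for all calves before testing housing effects. Redness will be logged but will not justify exclusion.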